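**Weak staining of a protein that should be there**

An empty western blot lane is easily read as "not expressed". Yet serum raised against an unmodified peptide can fail to bind a protein bearing a nearby fatty acid, possibly because the site is obscured. An antibody to a distant tag still finds it.

Genome analysis has a similar trap. When the introns of an extra gene copy have drifted far from the reference, short reads from them fail to align, and the copy seems intronless until long reads expose them. Both methods confuse unrecognised with absent.

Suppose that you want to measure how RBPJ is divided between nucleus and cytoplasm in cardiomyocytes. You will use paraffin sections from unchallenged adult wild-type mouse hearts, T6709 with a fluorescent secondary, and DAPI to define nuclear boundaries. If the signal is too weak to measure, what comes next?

The clone, like the serum or aligner, may be sampling just one form. You would underestimate the protein, and brightening the signal would at best map that subset. T6709 appears selective for the Notch-activated state and can be almost negative in resting heart that contains RBPJ. This isn't seen uniformly across labs, so verify it as you switch antibodies.

1. Retrieve adjacent sections at pH 9 and block in 5% BSA.
2. Apply a total-RBPJ antibody, Cell Signaling's rabbit D10A4, at 1:300 overnight at 4°C.
3. Run T6709 alongside, including an injured heart section.
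4. If D10A4 gives the expected clear nuclear and faint cytoplasmic signal, make your measurements with it.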